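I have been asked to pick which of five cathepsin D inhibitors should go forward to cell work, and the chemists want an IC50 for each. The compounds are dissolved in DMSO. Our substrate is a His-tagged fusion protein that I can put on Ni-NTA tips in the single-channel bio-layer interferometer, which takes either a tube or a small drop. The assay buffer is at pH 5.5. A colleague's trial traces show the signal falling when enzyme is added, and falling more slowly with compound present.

Each IC50 will rest on small slopes, so I need to know what else lowers the signal. At pH 5.5, the tag grips nickel weakly. In a 250 µL tube, intact substrate can leach at a few percent per minute, which looks like activity that no inhibitor can remove. Uncorrected, that would make the compounds look weaker. In the 4 µL drop, net loss essentially stops, probably because released protein rebinds, while untagged fragments still leave. My final wash and digestion therefore both belong in drops.

I will use one buffer throughout and shake at 2200 rpm.

1. I record a 30-second baseline in a 250 µL tube.
2. I load to saturation in a 4 µL drop, starting with 14 µM substrate for 60 seconds.
3. I wash for 60 seconds in a tube, moving on even though the trace is still falling.
4. I wash for 30 seconds in a fresh 4 µL drop with matched DMSO. It should level off, and the shift from changing vessels will be over before I measure.
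5. I replace that drop with 4 µL of enzyme plus compound.
6. I fit the linear stretch at about 2 to 10 seconds. The rate is −Δsignal/Δtime in nm/s, less the drop blank. Subtracting tube drift would overcorrect.

Loading must be equal across runs, and the enzyme concentration must lie where rate is proportional to it. I can then divide each rate by the DMSO-only rate and fit those fractions against inhibitor concentration to get the IC50.

Drop stability has only been checked in short runs under narrow conditions, so I will first confirm that buffer and fully inhibited enzyme stay nearly flat for my whole measurement. No drop stays in use beyond about five minutes. If the blanks still fall, I need different capture chemistry before ranking anything.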